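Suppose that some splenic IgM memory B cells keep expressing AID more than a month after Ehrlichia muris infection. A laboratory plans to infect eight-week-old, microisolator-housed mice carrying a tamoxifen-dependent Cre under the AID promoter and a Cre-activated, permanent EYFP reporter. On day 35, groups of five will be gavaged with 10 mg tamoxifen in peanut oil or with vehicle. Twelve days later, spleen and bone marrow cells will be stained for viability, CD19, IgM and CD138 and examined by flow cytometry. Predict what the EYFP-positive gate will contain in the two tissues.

EYFP will mark cells that expressed AID during the few days of tamoxifen exposure, together with their descendants. IgM memory cells expressing AID around day 35 should therefore be fluorescent on day 47, even if they have since silenced AID, differentiated or migrated.

One concern is that AID is also expressed independently of infection, particularly in responses to gut flora. To change the prediction, those cells would have to rival the infection-expanded population. A brief pulse in young, microisolator-housed mice should give only a modest splenic background, although it could matter more among the scarce marrow events. Tamoxifen-independent recombination should be low, and the vehicle group measures it.

The splenic gate should thus contain a substantial CD19-positive, IgM-positive, CD138-negative population, consistent with IgM memory, alongside some IgM-negative switched or germinal-centre cells and some CD138-positive plasmablasts. Only part of the memory pool will be labelled. The marrow gate should be smaller and weighted towards CD138-positive, CD19-low antibody-secreting cells, many bearing IgM. These could descend from labelled splenic cells, although the label alone cannot establish their origin. Vehicle controls should show very few positive cells in either tissue.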